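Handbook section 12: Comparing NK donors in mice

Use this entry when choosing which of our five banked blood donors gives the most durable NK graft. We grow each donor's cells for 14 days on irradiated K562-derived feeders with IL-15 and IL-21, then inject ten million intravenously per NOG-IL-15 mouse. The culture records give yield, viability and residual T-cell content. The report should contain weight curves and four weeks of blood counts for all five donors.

Most people would first try 2 Gy and keep the cytokines topped up until injection. However, the cells then arrive activated, releasing interferon-gamma, and mice can lose weight within 24–48 hours. Irradiation worsens this, and severe reactions to particular donors can empty their groups and bias the ranking. T-cell depletion addresses later graft-versus-host disease, so do not count on it here. Step 3 matters most.

1. Grow surplus cells, because numbers may fall at the end. Prefer first-cycle cultures, which engraft better than thawed, re-expanded ones.
2. On day 10, weigh the mice and give 0.9 Gy, confirming that dose on our irradiator. The 1.5 Gy suitable for NSG-IL-15 mice is too harsh for this strain.
3. **On day 12, wash the cells and reseed them with no cytokines at all, including IL-15.** This lets activation subside, generally without sacrificing engraftment. Removing only IL-21 is not known to suffice. Give all donors the same rest so they remain comparable.
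4. On day 14, recount live cells and stain them beside an aliquot kept in cytokines. CD69 should drop while CD16, NKp46, NKG2D and CD38 remain, indicating quieter cells that retain their receptors.
5. Weigh at injection and then daily, inspecting each group closely at 24–48 hours. Expect steady weight and undetectable plasma human interferon-gamma, although that cytokine is not proven to cause the loss.
6. Count human CD45-positive, CD56-positive blood cells weekly. Expect a peak around days 7–14 and persistence for four weeks, with donors differing by as much as tens of times.

The evidence is thin and other labs report mixed outcomes, so first pilot these steps for every donor beside irradiation-only mice. If the cells still cause weight loss, lengthen the rest towards four days, provided viability holds. Add an unrested group if marrow homing matters, and do not assume this works in hosts without human IL-15.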